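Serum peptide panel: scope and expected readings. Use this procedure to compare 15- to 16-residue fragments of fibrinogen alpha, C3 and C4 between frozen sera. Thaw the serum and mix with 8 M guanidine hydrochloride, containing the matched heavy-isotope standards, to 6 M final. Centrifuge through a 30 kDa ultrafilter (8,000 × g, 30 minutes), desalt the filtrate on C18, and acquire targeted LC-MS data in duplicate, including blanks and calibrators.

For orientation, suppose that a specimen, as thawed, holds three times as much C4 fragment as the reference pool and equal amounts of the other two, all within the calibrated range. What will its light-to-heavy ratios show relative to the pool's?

Isotope dilution works most simply for a stable peptide free in solution, where the natural and heavy forms mix completely and then suffer identical losses. Serum could depart from that ideal because it contains both carrier proteins and active proteases.

Binding is the first concern. A fragment attached to albumin or another large protein would stay above the filter, while freshly added standard might pass through. To distort the comparison, a substantial fraction would have to remain bound, fail to exchange with the standard, and differ between specimen and pool. Here the standards arrive with guanidine at 6 M final, which unfolds the carriers and releases noncovalently bound short peptides before filtration. Fragments of roughly 1.5 to 2 kDa are far below the cutoff. Incomplete filtration, C18 losses and ion suppression may lower the signal, but they affect light and heavy forms together.

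Proteolysis is the second concern, since these fragments can be generated and trimmed during clotting and handling. That matters when inferring what circulated in the donor, but the threefold difference is defined in the serum as thawed. Prompt mixing with concentrated guanidine largely stops further activity, leaving little opportunity for a change approaching that size.

The specimen's light-to-heavy ratio should therefore be about three times the pool's for the C4 fragment and about equal to the pool's for the fibrinogen alpha and C3 fragments, given the same spike per volume of serum. The raw ratios need not match between different peptides, but the specimen-to-pool comparisons should read approximately 3, 1 and 1.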